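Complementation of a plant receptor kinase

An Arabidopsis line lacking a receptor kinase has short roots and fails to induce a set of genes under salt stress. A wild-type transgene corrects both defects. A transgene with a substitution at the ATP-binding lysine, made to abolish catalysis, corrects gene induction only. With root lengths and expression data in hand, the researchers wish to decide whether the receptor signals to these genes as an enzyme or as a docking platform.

Different phenotypes can require very different amounts of kinase activity, so a weakened enzyme may look normal in one assay and dead in another. Mammalian LKB1 K78I, long termed kinase-dead, has an estimated tenth of normal activity. It can support near-normal transcription and anti-PD-1 sensitivity without suppressing tumor growth, whereas inactive D194A gives knockout-like transcription.

Whether the plant mutant also leaks must be measured. Add an allele lacking the magnesium-binding aspartate, and select lines with equal receptor abundance. Compare substrate phosphorylation with that in empty-vector plants, mixing wild-type and null extracts to establish sensitivity below 10%. Then calculate (mutant − empty vector)/(wild type − empty vector) for root length and, separately, for log gene expression.

A docking role is supported if a demonstrably inactive receptor restores induction. If only a partly active receptor does so, induction probably needs modest catalysis. Roots that neither allele corrects probably need more. Before interpreting any failure to complement, confirm that the protein reaches the membrane and binds its partners.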